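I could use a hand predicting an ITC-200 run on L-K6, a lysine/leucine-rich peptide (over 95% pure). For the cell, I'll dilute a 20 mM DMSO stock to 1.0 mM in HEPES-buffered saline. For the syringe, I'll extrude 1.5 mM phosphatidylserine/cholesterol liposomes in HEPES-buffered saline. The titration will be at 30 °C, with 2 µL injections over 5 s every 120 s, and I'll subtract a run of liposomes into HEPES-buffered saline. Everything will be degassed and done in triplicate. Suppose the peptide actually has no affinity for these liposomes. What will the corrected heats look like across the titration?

Start with what each solution contains. Diluting a 20 mM stock to 1.0 mM leaves 5% DMSO, about 0.7 M, in the cell, while the syringe has none. Your blank has no DMSO on either side, so it removes liposome dilution and mechanical injection heat but leaves the heat of that solvent mismatch.

Each 2 µL injection dilutes the roughly 200 µL cell by about 1%, and diluting aqueous DMSO is exothermic. At this concentration, I would roughly estimate tens to a few hundred microcalories per injection. Each injection delivers only 3 nmol of lipid, so even complete binding at a few kcal per mole of lipid would give about 10 µcal. The mismatch could easily exceed a real binding signal.

Dilution of the peptide also escapes your blank. However, only about 2 nmol of peptide is displaced per injection, and a highly charged short peptide is unlikely to undergo much dissociation on a 1% dilution. That contribution should be small beside that of DMSO, which is 700 times more concentrated.

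With no affinity at all, I would therefore expect large, reproducible exothermic corrected heats that shrink gradually without reaching zero. The mixing heat scales roughly with the square of the DMSO concentration, so it should fall by about 2% per injection, or around 30% over 19 injections. There will be no sigmoidal transition, but the drift could be mistaken for weak, unsaturated binding, with an implausibly large enthalpy per lipid.

To fix this, match the DMSO closely in the cell, the liposome preparation and the blank, or preferably dissolve the peptide directly in the same buffer used for the liposomes. Add a run of buffer into peptide to measure the remaining dilution heat. A non-binding peptide should then give small, flat corrected heats near zero.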